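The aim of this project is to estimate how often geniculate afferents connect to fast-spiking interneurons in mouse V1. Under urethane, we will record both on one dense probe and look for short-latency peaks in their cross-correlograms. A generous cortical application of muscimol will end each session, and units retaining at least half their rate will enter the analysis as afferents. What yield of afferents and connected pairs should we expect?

This inclusion rule could leave very few pairs. Strong cortical muscimol in this preparation lowers mean thalamocortical axon firing to roughly a fifth of baseline, so many true afferents would miss the cutoff. Their connections would be scored as intracortical, and the thalamic estimate would rest on a small, selected remainder. The reduction is not consistent across laboratories, so our first sessions will measure it here.

Presynaptic units will therefore be chosen in three stages. We will shortlist clean clusters with a slow second waveform peak, over 1 ms long and spread across many channels. We will retain as putative afferents those that still spike when adjacent somatic units are almost silent, however much they slow. Finally, during continued cortical suppression, we will deliver 100 nL of 100 µM tetrodotoxin to the dorsal lateral geniculate and look for near-complete loss of those spikes.

Connection probability will be the number of connected afferent–interneuron pairs divided by the number tested, computed from pre-drug spikes using the afferents confirmed in this way.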